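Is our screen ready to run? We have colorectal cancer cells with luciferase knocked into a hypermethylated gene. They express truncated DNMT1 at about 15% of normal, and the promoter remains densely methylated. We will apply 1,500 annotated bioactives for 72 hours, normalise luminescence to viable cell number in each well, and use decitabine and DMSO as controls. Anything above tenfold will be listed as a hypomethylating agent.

Most people would ask whether cell loss will distort the signal, but your viable-cell normalisation covers that.

I'd look instead at the assumption that crippling a protein changes just the activity you care about. Functions share parts, so a second can fail unnoticed and have its effects assigned to the first. Trimming the end of a 14-3-3 binding motif is a good example: it weakens the contact, but also impairs the phosphorylation needed for binding, so cell assays exaggerate the lost affinity.

DNMT1 both copies methylation and helps bring repressors such as EZH2 and HDAC1/2 to genes. Your remnant manages the first task at this promoter and probably falls short on the second. Your list would therefore include compounds that merely finish off weakened histone-based repression.

Dense methylation is no proof of intact silencing in this line. EZH2, EED and class I HDAC inhibitors can clear a tenfold cutoff alone, leaving methylation untouched. Before screening, run 72-hour dose series of decitabine, tazemetostat (around 1 µM) and mocetinostat (around 300 nM) in your line and its parent, each relative to its own DMSO wells. Expect much weaker responses in the parent. Then run the screen, label the hits "reactivators", and reserve "hypomethylating" for those confirmed by bisulfite sequencing of the promoter.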